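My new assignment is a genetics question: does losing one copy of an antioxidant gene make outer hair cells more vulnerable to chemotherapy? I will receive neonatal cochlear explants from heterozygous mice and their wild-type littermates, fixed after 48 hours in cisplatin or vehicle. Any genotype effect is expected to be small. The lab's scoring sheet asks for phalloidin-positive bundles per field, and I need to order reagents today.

A myosin VIIa antibody has to go on the order. The sheet would be reasonable for gentamicin, but cisplatin more often decapitates hair cells, and the leftover bundles still bind phalloidin. An overcount of several percent might be as large as the effect I am seeking. I have no evidence that it would be equal across genotypes, so I cannot assume it cancels.

My rule will be that a bundle counts only when I can trace it to its own stained cell body. I will double label all four groups, image equal lengths at the same apical and basal locations, and scroll down through each stack. Projections could pair a bundle with the wrong cell. Bodies missing their bundles will go in a separate tally, since they may be injured survivors.

Within each genotype and region, I will divide the mean intact count after cisplatin by the vehicle mean and multiply by 100. I will also compare the share of bundles lacking bodies across groups, which will reveal whether the old sheet would have distorted the genotype difference.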